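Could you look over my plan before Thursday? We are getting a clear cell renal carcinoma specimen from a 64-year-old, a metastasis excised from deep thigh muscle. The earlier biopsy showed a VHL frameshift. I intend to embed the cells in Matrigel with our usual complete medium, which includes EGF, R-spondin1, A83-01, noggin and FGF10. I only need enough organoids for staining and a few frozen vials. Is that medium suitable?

Yes, use your complete medium. R-spondin1 and A83-01 become a liability when a tumour is cut from the kidney, because they encourage the accompanying normal epithelium, which can overtake the culture. Your specimen comes from skeletal muscle, so it brings no normal kidney epithelium for them to encourage. There is nothing to gain by redesigning the recipe to select against those cells. Plate as planned, keep the EGF, and confirm the histology and VHL frameshift before freezing, as you would for any new line.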